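See a Borrelia mutant thrive in immunodeficient mice after struggling in normal ones, and you might decide that its only problem was adaptive immunity. Give fewer bacteria, though, and it falls far behind there too. At the higher dose, both strains were probably pressing against the same limit.

Or take a bacterial signalling kinase with a damaging mutation. Its reporter gene can respond perfectly, because the leftover activity is sufficient, and you need the purified enzyme to see how slow it is. Once an output is full, it stops telling you about its input.

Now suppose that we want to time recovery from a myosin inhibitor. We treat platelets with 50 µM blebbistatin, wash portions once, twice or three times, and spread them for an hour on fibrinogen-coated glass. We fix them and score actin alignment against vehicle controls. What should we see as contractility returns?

Alignment is our bacterial burden, our reporter. It looks normal below roughly 16 µM, although just 1 µM halves traction, apparently because organising actin takes little myosin activity. So I'd suspect that alignment will recover well ahead of force, and we'd stop washing too soon.

Lingering mild inhibition should show as loose molecular packing. Run a 3 µM standard beside the washed samples. Measure actin intensity per bundle width and myosin IIA cluster intensity by STED, and vinculin nanocluster area and density by STORM. Look for both intensities to climb back and the vinculin clusters to become compact again, then verify recovery on microposts.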